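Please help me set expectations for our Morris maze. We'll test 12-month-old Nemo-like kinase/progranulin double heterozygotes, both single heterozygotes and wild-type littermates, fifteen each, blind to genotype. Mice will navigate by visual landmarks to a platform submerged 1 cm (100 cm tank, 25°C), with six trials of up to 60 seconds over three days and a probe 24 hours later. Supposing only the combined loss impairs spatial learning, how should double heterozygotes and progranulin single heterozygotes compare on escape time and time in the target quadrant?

Escape time depends on seeing and swimming as well as learning. Retinal degeneration is associated with complete progranulin loss, but single heterozygotes are largely spared. Your double heterozygotes could have some damage, although it would have to be substantial to obscure large landmarks around a 100 cm tank. Swimming 10% slower would add only about 10% to latency and would barely affect quadrant preference. Neither is likely to dominate, and tracked speed, path length and a visible-platform session after the probe would check both.

Six trials is also light training. It will probably limit the size of the difference, but in this small tank normal mice can reasonably show some learning. The probe will be informative provided your wild types exceed the 25% chance level.

Under your supposition, the groups should start with similar escape times, then progranulin single heterozygotes should improve alongside wild types and kinase single heterozygotes. Double heterozygotes should improve less and take longer by the final day. In the probe, progranulin single heterozygotes should show a modest preference for the target quadrant, while double heterozygotes should spend less time there, nearer 25%.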